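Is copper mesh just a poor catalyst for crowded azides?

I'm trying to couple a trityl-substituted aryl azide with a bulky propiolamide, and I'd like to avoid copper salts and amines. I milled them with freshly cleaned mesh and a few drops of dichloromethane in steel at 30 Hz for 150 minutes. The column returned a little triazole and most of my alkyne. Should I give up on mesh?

Best answer: First add 1.0 equivalent of sodium ascorbate and mill for 6–8 h. It sounds backwards to put a reductant on copper metal, but with hindered partners it can give around three times as much product early on, and the extra hours can add a lot more. Your brief run without it says little about what mesh can deliver. The mechanism is unsettled and the evidence is slim, so run jars with and without it, checking NMR conversion against an internal standard at 3, 6 and 8 h. Keep going until it levels off.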